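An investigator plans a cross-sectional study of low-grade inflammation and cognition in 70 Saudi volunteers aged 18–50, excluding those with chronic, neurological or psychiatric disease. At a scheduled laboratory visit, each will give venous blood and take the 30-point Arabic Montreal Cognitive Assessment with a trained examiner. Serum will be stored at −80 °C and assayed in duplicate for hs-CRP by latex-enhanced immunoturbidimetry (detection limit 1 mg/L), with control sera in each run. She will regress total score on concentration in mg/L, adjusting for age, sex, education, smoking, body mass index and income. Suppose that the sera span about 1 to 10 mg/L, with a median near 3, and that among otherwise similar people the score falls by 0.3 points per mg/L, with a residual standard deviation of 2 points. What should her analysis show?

A detection limit of 1 mg/L is high for an hs-CRP assay and would matter if many volunteers fell below it. These sera span about 1 to 10 mg/L with a median near 3, so few values will be censored, and assay error should be small relative to the spread.

The 30-point ceiling could also flatten the slope in healthy young adults. Substantial flattening would require many perfect scores. With a plausible mean of roughly 26 and a residual standard deviation of 2, only a small minority would reach the maximum, so attenuation should be slight.

Precision depends on the spread of CRP, whose standard deviation is probably roughly 2 to 2.5 mg/L. The slope's standard error is then about 2 divided by the product of 2.2 and the square root of 70, or 0.11. Correlation with body mass index and the other covariates raises this to roughly 0.12.

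Her analysis should therefore show an adjusted slope near −0.3 points per mg/L, with a rough 95% interval of −0.55 to −0.05, equivalent to about 2.7 points across the observed range. Significance is likely but not assured, with power of roughly 70%. The finding would be an inverse association and would not establish causation.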